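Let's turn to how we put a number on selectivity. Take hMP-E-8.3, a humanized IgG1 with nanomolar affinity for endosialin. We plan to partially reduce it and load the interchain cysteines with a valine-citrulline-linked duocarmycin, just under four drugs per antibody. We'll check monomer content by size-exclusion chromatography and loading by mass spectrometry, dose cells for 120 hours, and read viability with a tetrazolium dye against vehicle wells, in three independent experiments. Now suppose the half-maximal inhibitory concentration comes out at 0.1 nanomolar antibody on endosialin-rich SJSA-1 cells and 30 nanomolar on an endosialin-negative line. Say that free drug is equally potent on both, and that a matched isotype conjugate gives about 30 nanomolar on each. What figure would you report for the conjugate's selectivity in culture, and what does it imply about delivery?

We would report about 300-fold selectivity in culture, 30 nanomolar divided by 0.1 nanomolar, and conclude that endosialin binding drives efficient delivery of the drug.

Because we are comparing two cell lines, we should ask whether SJSA-1 is simply easier to kill. Free drug is equally potent on both, however, so payload sensitivity cannot explain the gap. The isotype conjugate is also equally potent on both, which argues against a difference in nonspecific uptake or linker cleavage. Better still, it gives us the same 300-fold ratio within SJSA-1 alone. On the negative line, our conjugate does no better than the isotype, so 30 nanomolar marks the level at which target-independent killing takes over.

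With just under four drugs per antibody, the two values correspond to roughly 0.4 and 120 nanomolar payload, leaving the ratio unchanged. Over 120 hours, then, targeting endosialin lets us reach the same inhibition with about one three-hundredth as much conjugate, consistent with receptor-mediated uptake followed by lysosomal release of duocarmycin.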